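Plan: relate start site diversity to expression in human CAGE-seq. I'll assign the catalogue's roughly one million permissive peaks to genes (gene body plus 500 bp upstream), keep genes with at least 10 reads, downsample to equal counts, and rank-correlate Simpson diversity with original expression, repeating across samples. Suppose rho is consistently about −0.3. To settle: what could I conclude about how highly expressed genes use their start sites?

Let's imagine the correlation repeats in every sample and our interpretation is still wrong. What would all the samples share? They share the peak catalogue, so false permissive peaks are the first suspect. A fixed background would take a larger fraction of a weak gene's reads, and downsampling would preserve that fraction. One stray read in ten moves Simpson diversity from zero to 0.18, so the mechanism deserves some arithmetic.

Suppose, roughly, that a million reads are scattered over six billion stranded positions, and a gene has twenty peaks of twenty bases each. We expect about 0.07 stray reads per gene, under 1% of even our ten-read minimum. That is too little to drive rho to −0.3. Artefacts derived from the gene's own RNA, such as recapped fragments, scale with expression and so contribute a roughly constant fraction. Highly expressed genes also get more minor peaks into the catalogue, which would push the correlation positive.

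Next we look at assignment. A gene body can contain independent promoters or transcribed enhancers, whose reads would matter most in long, weakly expressed genes. This could contribute, but it would have to be widespread and substantial relative to the host's own initiation to create the whole trend. Repeating with robust peaks near annotated transcript starts would size it up, and I would expect the sign to hold.

Could depth itself do it? When we draw the same number of reads, n, from every gene, expected Simpson diversity is the true value multiplied by (1 − 1/n). That factor is common to all genes, so shallow sampling mostly adds noise.

We can therefore conclude that more highly expressed genes tend to concentrate initiation in fewer dominant start site peaks, with a smaller share going to alternatives. It is a moderate, reproducible tendency. It doesn't mean they have fewer start sites in total, and it doesn't by itself show that the alternatives are errors or that selection produced the pattern.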